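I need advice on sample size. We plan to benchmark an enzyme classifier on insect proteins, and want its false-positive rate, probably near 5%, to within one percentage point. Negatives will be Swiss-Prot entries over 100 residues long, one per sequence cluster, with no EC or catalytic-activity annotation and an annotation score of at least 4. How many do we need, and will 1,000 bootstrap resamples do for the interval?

About 1,900 independent negatives would give that precision at 95% confidence, but the calculation assumes that they really are negative, and yours are admitted on the silence of a record. Silence lets some positives through. Since they make up the same share of a large sample as of a small one, more data just tightens the interval around a biased value.

Your measured rate will be (1 − c)f + cs, where f is the true rate, c is the fraction of negatives that are enzymes, and s is the fraction of those flagged. If f were 3%, c 4% and s 50%, you'd report nearly 5%, overshooting by about twice your intended margin. Resampling would never reveal that.

A high annotation score with empty EC and catalytic-activity fields doesn't certify a nonenzyme. Microbial entries of this kind include enzymes recorded only in other fields, and insect entries may well do so too.

So grade the pool before fixing its size. Working blind to predictions, use names, families, Gene Ontology terms and cautions to separate enzymes, likely enzymes, uncertain cases and nonenzymes with a supported role. Aim for about 1,900 in that last grade. Compare the fraction flagged across all four, then run your 1,000 resamples on the supported nonenzymes, with and without the uncertain cases.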